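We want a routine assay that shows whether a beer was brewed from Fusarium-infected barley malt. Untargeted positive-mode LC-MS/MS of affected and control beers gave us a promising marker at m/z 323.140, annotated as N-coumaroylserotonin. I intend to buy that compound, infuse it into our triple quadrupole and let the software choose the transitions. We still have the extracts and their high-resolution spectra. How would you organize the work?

Choose the transitions from the marker's own spectrum in beer, starting with its acyl ion. Coumaroylserotonin gives m/z 147.044, but in this kind of beer the feature can give cinnamoyl at 131.049, with the extra oxygen on the amine half. The precursor mass is identical and the spectra look broadly alike, so an assay tuned on your purchased compound could miss the marker entirely.

1. If you see cinnamoyl, make 323.1 → 131.05 your main transition, and test 103.05 and 77.04 as qualifiers.
2. Optimize collision energies on an extract of affected beer.
3. Keep 323.1 → 147.04 during development, and add authentic coumaroylserotonin to one aliquot. A separate peak with a different acyl ion rules out your annotation.
4. Verify that the new transitions coelute with the untargeted feature and are stronger than in control beer.

Report relative responses for a putative oxygenated cinnamoyl-serotonin derivative until a matching standard exists. The amine's structure is unsettled, and support for this marker is narrow, so inspect the acyl ion again whenever the material changes.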